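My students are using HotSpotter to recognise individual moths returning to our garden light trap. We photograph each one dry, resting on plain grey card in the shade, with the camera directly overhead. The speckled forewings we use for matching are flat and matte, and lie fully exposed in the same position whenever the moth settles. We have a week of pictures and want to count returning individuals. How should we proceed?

Use the pictures you have. Dry portraits mislead matching software when glossy, bumpy surfaces add highlights and shadows, or when changing posture hides markings. That is why frogs are photographed under shallow water with their hind legs held back. Your wings are flat, matte and consistently displayed, so those causes are absent. Orient the images alike, select the forewings and run the search as usual. Confirm the suggested matches by eye, allowing for lost scales, then count the individuals seen on more than one night.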